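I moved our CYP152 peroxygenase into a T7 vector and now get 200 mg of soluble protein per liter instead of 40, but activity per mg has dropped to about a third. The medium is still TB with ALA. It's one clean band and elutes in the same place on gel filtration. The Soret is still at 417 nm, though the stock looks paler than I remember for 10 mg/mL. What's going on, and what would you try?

Most likely, expression has outrun heme supply and about two thirds of your protein is apoenzyme. It can look identical on gels and gel filtration, while the loaded fraction still absorbs at 417 nm.

Compare A417/A280 with an old prep, then measure heme by pyridine hemochrome. A ratio near a third of the old value, with normal activity per heme, confirms it.

Even a well-supplemented culture can leave a CYP152 partly empty, but much of the apoenzyme can bind heme after lysis. I would try these in order:

1. Add hemin, freshly dissolved in dilute NaOH, to your next cleared lysate at 0.02 mg per mg total protein. Mix gently for 16 hours at 4 °C, spin, then purify and desalt to remove the excess. Loading may level off around three quarters.
2. For your existing stock, try rescuing an aliquot, though this is less certain. Slowly add about one equivalent of hemin per protein, leave overnight at 4 °C, then spin and desalt.
3. If loading stays poor, slow expression with 0.05 to 0.1 mM IPTG at 18 to 20 °C. Add 0.5 to 1 mM fresh ALA and 0.1 mM ferrous sulfate at induction.
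4. Failing that, coexpress the heme receptor ChuA and supply about 10 µM hemin, which ordinary lab strains import poorly.

Judge either reconstitution by activity against an untreated aliquot, because nonspecifically bound heme also adds color and not every apo P450 reconstitutes.

If your current stock's activity per heme is also low, assay the old and new preps side by side with fresh peroxide and less enzyme to check the assay itself.

The old vector remains a good fallback when you need well-loaded protein. For routine conversions, though, you already have about 1.7 times the total activity per liter and can simply dose by heme.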